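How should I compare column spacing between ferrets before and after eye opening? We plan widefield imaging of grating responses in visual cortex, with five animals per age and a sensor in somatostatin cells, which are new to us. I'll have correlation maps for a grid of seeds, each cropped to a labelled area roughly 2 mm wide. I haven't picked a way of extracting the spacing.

Best answer: With an unfamiliar population, you don't yet know that anything repeats. Methods that pick the best-matching scale won't tell you, because they return a number regardless, and in smooth data the strongest feature may be the place where you cropped.

Suppose your younger cells are broadly coactive. Their maps will be nearly flat up to the crop, whose edge probably draws a fit towards long wavelengths. If the older maps are modular, you could report that columns move closer together with age, having measured columns at only one age.

Wavelets are workable, but they can give convincing spacings for maps without columns, so build in a control. Filter broadly, say 0.05–3.2 mm, and inspect for repeating patches. Fit Morlet wavelets with k = 7, 24 orientations and 0.005 mm steps over 0.5–1 mm, averaging within each animal. Repeat on that animal's cropped area filled with a constant, or with a smooth decay plus matched noise if you subtract the mean. Run a paired test of real against control at each age. Compare spacing between ages only if both show patches and differ from their controls.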